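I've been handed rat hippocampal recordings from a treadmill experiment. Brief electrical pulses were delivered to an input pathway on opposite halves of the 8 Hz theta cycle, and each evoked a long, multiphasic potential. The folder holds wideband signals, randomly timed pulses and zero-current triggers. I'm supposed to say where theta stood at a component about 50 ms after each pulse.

What the electrode sees is theta plus an evoked potential, and the angle of that sum follows whichever is larger. If I use a zero-phase filter, the late part of the potential can reach back to 50 ms. My groups might then start out opposite and seem nearly identical by that point. So I can't take correct starting phases as reassurance, or later agreement as evidence of mistimed pulses.

I need an estimate that never sees those late samples. I'll truncate each raw sweep at the component, take its FFT, discard negative frequencies and double positive ones. Then I'll multiply by the complex response of a causal 6–10 Hz band-pass, invert, and use the last point's angle. Sweeps truncated just before the pulse will tell me about targeting.

I'm borrowing a probable explanation from human alpha, so I'll test it by adding the average randomly timed response to zero-current sweeps and comparing both filters. Pulses might also truly reset theta, which my lagging estimate could miss this early.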